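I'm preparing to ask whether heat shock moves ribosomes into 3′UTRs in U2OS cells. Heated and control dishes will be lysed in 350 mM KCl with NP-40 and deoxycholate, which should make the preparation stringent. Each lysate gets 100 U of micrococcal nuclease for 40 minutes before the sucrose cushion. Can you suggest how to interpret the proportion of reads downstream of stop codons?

What stands out is 350 mM KCl paired with such a light digest. That combination can place roughly a fifth of mRNA reads in 3′UTRs, more than at 100 mM, while stronger digestion reduces the share. Your salt is shaping the digest, and those counts alone cannot establish ribosome occupancy. Other labs' results are mixed, so pilot 100 mM salt and, separately, 600 U for 2.5 hours alongside your recipe, all in duplicate. Choose a condition that cuts the share beyond duplicate variation, and apply it identically to heated and control cells.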